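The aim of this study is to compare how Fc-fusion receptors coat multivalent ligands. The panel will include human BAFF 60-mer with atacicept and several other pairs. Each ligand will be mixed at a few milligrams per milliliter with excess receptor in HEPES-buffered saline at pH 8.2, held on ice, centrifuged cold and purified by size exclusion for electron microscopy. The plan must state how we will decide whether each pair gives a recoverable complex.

The obvious rule would be to inject each supernatant and score a missing early peak as a failure. That rule would misclassify BAFF 60-mer with atacicept, which precipitates on ice when concentrated and leaves little or no complex in solution. For this pair we will retain the pellet, redissolve it in buffer at room temperature and chromatograph it without chilling it again.

The behavior of the remaining pairs is not known, so a small test will assign their handling. We will chill each mixture and its separate components for one hour, then warm them undiluted to room temperature. A component that precipitates alone will have its buffer or concentration adjusted first. Mixtures that stay clear will be loaded normally, and those that clear on warming will be purified from the pellet. For lasting cloudiness, we will try dilution, additional receptor or a monovalent binder.

Because elution position does not separate single complexes from aggregates, we will score a pair as successful when micrographs of its early peak show intact, coated particles in comparison with ligand alone.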